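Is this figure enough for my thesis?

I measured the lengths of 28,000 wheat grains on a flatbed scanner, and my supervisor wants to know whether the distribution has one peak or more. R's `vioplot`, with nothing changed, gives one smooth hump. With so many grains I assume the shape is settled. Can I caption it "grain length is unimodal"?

**Best answer:** Not yet. Even with tens of thousands of observations, that function can draw one hump for two equally common types whose means differ by around 2.5 within-type standard deviations. Oversmoothing is the likely reason, and implementations vary too much for a textbook bandwidth to reassure you.

Try `diptest::dip.test(x)`, provided your lengths aren't coarsely rounded. A low p-value counts against unimodality however convincing the hump looks. Cross-check using `DataVisualizations::MDplot` and `geom_violin`. Should all three find nothing, caption it "no evidence of multimodality", naming the functions and the gap they detect in simulated samples like yours.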